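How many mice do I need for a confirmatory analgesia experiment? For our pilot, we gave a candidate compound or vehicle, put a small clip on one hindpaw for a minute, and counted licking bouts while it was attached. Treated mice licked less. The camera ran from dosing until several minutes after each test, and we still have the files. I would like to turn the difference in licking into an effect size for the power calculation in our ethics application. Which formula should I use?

Best answer: Establish what that difference means first. A mouse in greater pain can shake its paw so much that it licks less, so you could be powering a study of a compound that worsens pain.

Rescore the pilot, marking when each shaking or licking episode starts and stops during the post-dose baseline, the pinch, and a fixed recovery window. Try five minutes, provided controls settle sooner. Tabulate seconds and bouts.

Extra shaking plus persistent licking after release indicates a heightened response. Analgesia requires less responding, no substitute pain behavior, and intact movement. Competition between the behaviors has not been directly tested, so plot one against the other for your animals.

If analgesia holds up, prespecify three outcomes: shaking time during the pinch, licking during it, and licking afterward. For each, mice per group ≈ 2(z₁ + z₂)² × SD² / Δ², where Δ is the smallest worthwhile difference. Use z₁ = 2.39 for a two-sided alpha of 0.05 split three ways, and z₂ = 0.84 for 80% power. Take the largest answer, adding a few mice if groups are small.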